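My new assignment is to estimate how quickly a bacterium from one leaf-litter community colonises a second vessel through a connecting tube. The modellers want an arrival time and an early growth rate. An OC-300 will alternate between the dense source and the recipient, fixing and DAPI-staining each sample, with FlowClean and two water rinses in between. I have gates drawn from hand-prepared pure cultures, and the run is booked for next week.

Both estimates depend on small counts in one gate, measured straight after a sample full of those cells. Carryover could fake an early arrival, and distorted patterns could move residents into the gate. I need to settle the wash before fitting anything.

Neat FlowClean is tempting, but it clears cells scarcely better than water. Both neat and 10% can change DAPI fingerprints, probably because traces of protease and detergent reach the next incubation. My plan is as follows.

1. I'll prepare 1% cleaner from 20 mL of FlowClean and 1,980 mL of ultrapure water.
2. After every measurement, I'll run it through all sample ports, chambers, tubing, the syringe and the cytometer connection, then rinse twice with ultrapure water.
3. I'll start the system three to four hours early so that counts can settle. My stability reference will be pre-fixed, since live cells drift in buffer, though long stirring can still break up fixed clumps.
4. For each species, I'll put about ten culture and water pairs through the entire workflow. Percent carryover is 100 × blank concentration / preceding culture concentration. I expect about 1–4%, so I can't assume 0.1%.
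5. I'll compare DAPI versus forward scatter with water-only washing and manual preparation, and keep the weakest wash that nearly minimises carryover while leaving patterns within replicate variation. Support for 1% is limited to one setup and a few species, and mine may be stickier.
6. I'll compare every recipient count with the source count before it. If the source holds a million colonisers per mL, then 10,000–40,000 per mL could appear in the recipient's reading without any migration.

I'll fit growth only to points clearly above my measured background. The modellers will get a time of first reliable detection, with a warning that arrival may be earlier. To look earlier, I'll need separately drawn, hand-stained samples.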